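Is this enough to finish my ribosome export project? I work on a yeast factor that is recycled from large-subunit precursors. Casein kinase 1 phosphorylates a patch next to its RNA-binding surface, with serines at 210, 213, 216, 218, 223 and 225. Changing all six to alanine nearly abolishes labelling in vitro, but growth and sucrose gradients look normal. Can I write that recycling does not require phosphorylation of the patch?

**Best answer:** A normal gradient can reflect either properly regulated release or a factor that falls off by itself. Your six substitutions may have removed the trigger and weakened the attachment at once, so that conclusion is premature.

Try fewer changes. Positions 210, 213 and 216 have the spacing casein kinase 1 favours, making that alanine triple your best candidate. In one batch, build it, 210/213, 213/216, the triple plus 218, the other three alone, and a glutamate triple. Run these beside wild type, your existing mutant and a viable null if you have one.

Look for the largest shift into precursor fractions, accompanied by slow growth and stalled maturation. Overexpressing that allele may also hinder wild-type cells. The glutamates should ease the block, though they sometimes fail.

A sick triple that labels more strongly than your healthy mutant would suggest that the extra alanines bypass regulation. Compare salt sensitivity of particle binding, because this mechanism rests on sparse evidence. Next time, include the subsets in your first transformation.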